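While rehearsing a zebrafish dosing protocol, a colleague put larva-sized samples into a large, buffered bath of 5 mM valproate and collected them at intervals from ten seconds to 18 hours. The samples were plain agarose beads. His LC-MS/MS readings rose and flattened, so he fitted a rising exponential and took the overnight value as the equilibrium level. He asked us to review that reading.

Such readings arise as drug diffuses into water-filled gel until entry and exit balance. An overnight fall becomes a concern in living larvae, whose uptake and elimination can shift, leaving valproate at perhaps a third of its already low one-hour level. Labs differ on that, so he should check it when he moves to fish. Agarose has no organs or physiology to change, and his interpretation stands. He should keep C(t) = Css × (1 − exp(−kt)), inspect the residuals as usual, and report the plateau Css as the equilibrium concentration.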